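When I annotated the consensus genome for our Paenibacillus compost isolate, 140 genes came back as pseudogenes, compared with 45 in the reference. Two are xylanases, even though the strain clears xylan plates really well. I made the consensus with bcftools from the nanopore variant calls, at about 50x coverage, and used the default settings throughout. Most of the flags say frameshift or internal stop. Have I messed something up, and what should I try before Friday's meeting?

Probably only a filtering step is missing. By default, bcftools consensus applies even calls that failed filters, and false nanopore indels cause frameshifts. Your xylanases may well be intact, though other enzymes could also clear the plates.

Keep only PASS calls with at least 10x depth and about 80% read support, then rebuild. If bcftools also called the variants, switch to Clair3 with the matching model. Annotate the reference the same way, since pseudogene counts vary between tools.

Before Friday, I'd also assemble with Flye and polish with Medaka, which takes an afternoon and better suits an isolate that may differ substantially from the reference.

Check both xylanases in IGV. Inconsistent indels in homopolymers suggest errors, and Sanger sequencing will settle it. If excess pseudogenes persist, plan on Illumina polishing.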